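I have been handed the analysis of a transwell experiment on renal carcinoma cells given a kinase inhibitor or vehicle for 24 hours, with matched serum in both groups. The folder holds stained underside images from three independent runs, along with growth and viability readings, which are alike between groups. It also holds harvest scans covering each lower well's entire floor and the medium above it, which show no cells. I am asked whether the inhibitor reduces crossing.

I will compare underside counts between inhibitor and vehicle in the usual way, because here they represent the cells that crossed.

That would fail if cells had passed through and then let go of the membrane. This happens in assays lasting a day or more, especially with serum on top or a treatment that weakens anchoring, and a kinase inhibitor could be such a treatment. I would then need the underside total, U, plus the floor and floating cells, D.

But the scans cover both places where dropped cells would be, and they are empty in both groups. Since they take in the whole floor, I am not overlooking a cluster at the rim. D is negligible, so U + D is simply U.

I will count the same number of random fields on each membrane, average them per insert, and compare treatment with vehicle within each run, treating the three runs as my replicates. With growth and viability alike, a consistently lower count can be reported as reduced crossing.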